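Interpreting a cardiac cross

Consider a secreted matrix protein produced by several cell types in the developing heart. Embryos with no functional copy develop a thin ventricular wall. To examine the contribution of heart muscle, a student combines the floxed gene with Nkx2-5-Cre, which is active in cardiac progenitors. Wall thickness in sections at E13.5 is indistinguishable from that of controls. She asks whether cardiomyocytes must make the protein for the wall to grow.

Her sections cannot yet answer this. A progenitor driver may delete incompletely, leaving myocytes that provide protein for the whole wall, while a later driver may delete enough to thin it. She should assay the floxed exon in purified myocytes during wall growth and repeat the experiment with a line such as Myh6-Cre. Published experience is mixed, so each allele needs this check. Until near-complete loss is established, ideally with both drivers, the proper conclusion is that no thinning was detected in this genotype at E13.5, and a myocyte requirement remains untested.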